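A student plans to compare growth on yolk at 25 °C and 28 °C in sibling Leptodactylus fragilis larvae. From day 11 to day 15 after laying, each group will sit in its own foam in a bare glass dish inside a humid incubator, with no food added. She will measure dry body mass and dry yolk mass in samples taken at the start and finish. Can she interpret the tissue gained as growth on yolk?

**1. How do such growth data arise?** Larvae build tissue from yolk plus anything they eat, so crediting yolk alone requires fasting.

**2. When is withholding food not enough?** Larvae of this species moved into apparently clean water at about 12 days develop brown gut contents within two days. They probably swallow something, so guts need inspecting before yolk gets all the credit.

**3. Does that affect her plan?** No. Both groups remain in their own foam in bare dishes, where they count as non-feeding to about 18 days. She should calculate yolk conversion as planned.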